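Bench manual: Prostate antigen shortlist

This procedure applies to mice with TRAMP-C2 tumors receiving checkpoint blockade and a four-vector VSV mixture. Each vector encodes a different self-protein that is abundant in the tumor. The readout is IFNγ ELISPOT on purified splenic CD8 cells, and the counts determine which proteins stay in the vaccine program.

1. Make the deciding harvest about 30 days after dosing ends. Self-antigen responses can grow after antiviral responses peak.
2. Use day 10 only for kinetics, because an immunogenic antigen at a quarter dose may still be invisible.
3. Retain proteins exceeding an irrelevant-vector control matched for date, total dose and blockade, since treatment itself shifts background.
4. Before discarding a negative, test it late, alone and at full dose, because pooling can delay detection.
5. Resample later if counts are marginal but increasing. Day 30 rests on limited evidence.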